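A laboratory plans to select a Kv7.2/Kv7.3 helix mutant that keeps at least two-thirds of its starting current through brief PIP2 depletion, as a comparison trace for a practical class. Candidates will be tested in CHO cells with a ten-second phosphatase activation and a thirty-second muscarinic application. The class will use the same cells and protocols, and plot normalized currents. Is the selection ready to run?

Both tests challenge the channel in the same way, and such pairs can agree for a misleading reason. Two methods of disabling a fly gene, for example, can both sicken the animal although the gene is dispensable, possibly through artifacts with a common symptom.

In Kv7 channels, a mutant can survive both depletions while needing more PIP2, perhaps because exchange is slow. An affinity ranking would therefore require basal current density and rescue by PIP5K.

The error, however, enters only when resistance is translated into affinity. This laboratory wants resistance itself, under exactly the conditions being tested, and a slow channel serves as well as a tightly binding one. Run the selection unchanged, choose a mutant that meets the two-thirds threshold in both protocols, and label it less sensitive to depletion.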